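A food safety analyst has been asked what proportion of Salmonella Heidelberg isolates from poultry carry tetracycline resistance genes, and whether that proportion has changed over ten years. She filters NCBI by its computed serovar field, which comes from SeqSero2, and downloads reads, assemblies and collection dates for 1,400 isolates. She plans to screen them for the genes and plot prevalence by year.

**1. What should she do first?**

She should rerun SeqSero2 on every isolate, because stored calls may not reproduce even with the same program. She should add SISTR and bettercallsal, then group conflicts by alternative serovar and differing antigen, separating probable mixtures and incomplete formulas.

**2. Why could this change her trend?**

Conflicts can point mostly to one other serovar. If its resistance differs and it is concentrated in certain years, it can create a false trend. She should allow for roughly one disputed label in twenty, but evidence for that rate is thin, so she must count her own.

**3. Suppose SISTR's cgMLST label calls a disputed group Heidelberg. Does it stay?**

That label names the nearest reference and can hide an antigen difference. She should build a tree of the disputed locus (fliC, fljB or rfb) with references and undisputed isolates, then cluster cgMLST profiles and gene content separately. If local calls, tree and clustering all contradict Heidelberg, she excludes the group. She plots prevalence with and without any unresolved groups.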